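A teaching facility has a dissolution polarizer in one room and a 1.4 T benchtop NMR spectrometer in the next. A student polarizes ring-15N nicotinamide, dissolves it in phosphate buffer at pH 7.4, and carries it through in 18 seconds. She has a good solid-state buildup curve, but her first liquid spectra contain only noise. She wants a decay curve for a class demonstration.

**1. The ring pKa is 3.35, so why is her buffer unsuitable?**

The pKa is a poor guide, because the lifetime keeps improving many pH units above it. In neutral solution at low field, T1 is indirectly estimated at a few seconds. Taking 2.5 s, the surviving fraction, exp(−t/T1), is under 0.1% after her walk. Proton exchange is the suspected cause.

**2. What should she change?**

She should dissolve in ordinary water containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH, adjusted to pH 13. The sample should emerge at pH 12–13 and stay there through detection. It needs no protective additive or carrying magnet. D2O will not save a neutral sample, and in base it can reduce both T1 and polarization. Base stays out of the stock, where it would hydrolyze nicotinamide.

**3. How can she tell whether this holds on her instrument?**

Support comes from one polarizer, and other laboratories report mixed results. She should compare initial signals near 300 ppm after equally timed neutral and alkaline transfers.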